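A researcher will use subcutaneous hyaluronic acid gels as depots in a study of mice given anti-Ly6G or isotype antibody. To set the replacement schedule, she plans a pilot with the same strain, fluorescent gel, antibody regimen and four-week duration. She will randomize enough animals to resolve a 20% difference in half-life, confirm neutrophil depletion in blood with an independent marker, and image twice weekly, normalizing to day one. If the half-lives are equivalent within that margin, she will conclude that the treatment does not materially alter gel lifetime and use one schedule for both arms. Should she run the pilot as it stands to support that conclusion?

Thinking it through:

What does she need to know? She needs to know whether gels last about as long under one antibody regimen as under the other. That is narrower than asking whether neutrophils degrade hyaluronic acid.

Could incomplete depletion mislead her? Anti-Ly6G can lose effect over four weeks, and blood counts need not reflect cells around an implant. That would weaken a claim about neutrophil biology. But the pilot uses the same strain, regimen and duration as the study. Any rebound is part of the treatment she is scheduling for. Her independent marker also avoids mistaking masked Ly6G for missing cells.

Does fluorescence follow the gel well enough? This is the step I would question most. Imaging can bleach dye, and phagocytes can retain labeled fragments. Twice-weekly exposures should cause little bleaching, and both arms share the same label. Retained fragments could lengthen the apparent half-lives, but I doubt that they would hide a substantial change in clearance of a bulk depot. Neutrophil oxidants can also damage some dyes. That would tend to separate the arms, though. To produce false equivalence, it would have to offset a real difference of similar size in the opposite direction. I consider that unlikely.

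Does normalizing to day one hide anything? It omits the first hours, but it also reduces variation from injection volume and free dye. For a depot followed over weeks, that seems a reasonable trade.

Could noise pass for equivalence? It should not, provided equivalence has its usual meaning, with the confidence interval inside the 20% margin. A gel that barely decays would give poorly defined half-lives, and she would see that in the curves.

Yes, she should run the pilot as it stands. I am fairly confident that an equivalent result would justify one replacement schedule for both arms.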